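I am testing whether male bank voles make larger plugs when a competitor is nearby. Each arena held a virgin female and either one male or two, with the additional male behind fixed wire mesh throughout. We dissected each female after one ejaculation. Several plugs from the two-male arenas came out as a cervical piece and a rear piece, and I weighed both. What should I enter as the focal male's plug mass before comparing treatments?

Add the two masses and assign the total to the focal male. Ownership becomes uncertain when two males ejaculate into the same female, because the cervical piece can then hold material from both, however tidy the break. Your females were virgins and the competitor stayed behind mesh, so each plug has only one possible source. Keep the broken plugs in the dataset alongside the whole ones, and compare total plug mass between treatments as you intended, accounting for male identity if you used any male more than once.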